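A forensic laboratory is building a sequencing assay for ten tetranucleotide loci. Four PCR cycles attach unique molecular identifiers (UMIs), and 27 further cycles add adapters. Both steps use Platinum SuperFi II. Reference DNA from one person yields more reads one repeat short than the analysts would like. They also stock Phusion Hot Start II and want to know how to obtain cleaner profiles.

**1. Both enzymes proofread and have a DNA-binding domain. Could exchanging them help?**

Yes. The short reads are stutter, caused by strand slippage. Fidelity predicts substitutions, and neither it nor a binding domain reliably predicts slippage. Barcoding with Phusion may roughly halve stutter, although the evidence is narrow and the gap may depend on lot, cycling and repeat length.

**2. Which step should the analysts change first?**

They should start with barcoding, which can matter more even in raw reads despite having fewer cycles. An early slip passes to all its descendants and can take over a UMI family. Consensus therefore lowers stutter while leaving the relative gap between enzymes about the same.

**3. How should they confirm the choice?**

They should barcode the same known single-source DNAs with each enzyme, keeping the adapter enzyme constant. For every locus, they divide n−1 reads by all assigned reads, then repeat after consensus with at least three reads per family. They can then optimize the adapter enzyme and reset their stutter thresholds.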